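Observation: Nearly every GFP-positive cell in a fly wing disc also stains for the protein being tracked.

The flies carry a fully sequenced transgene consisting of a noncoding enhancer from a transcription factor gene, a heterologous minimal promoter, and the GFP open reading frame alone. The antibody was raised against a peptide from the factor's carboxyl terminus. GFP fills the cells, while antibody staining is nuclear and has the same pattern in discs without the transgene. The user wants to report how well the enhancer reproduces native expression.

Interpretation: The likely explanation is that the reporter works. Very high overlap is misleading when a construct retains native coding sequence in frame with GFP and the antibody binds the translated fragment. The antibody then stains the reporter itself, often outside the native protein's usual compartment.

This transgene encodes no part of the factor, so it cannot supply the immunizing peptide. The nuclear signal and its unchanged pattern in flies without the transgene are what endogenous staining should look like.

Action: Quantify the co-staining in the usual way. In single confocal planes from several discs, score each cell as positive for GFP only, antibody only, or both. Set thresholds against background so that weak nuclei are included. Divide the double-positive count by all GFP-positive cells to show how often the reporter is correct. Divide it by all antibody-positive cells to show how much of the native domain the enhancer captures. Report both fractions with the larval stage examined. No additional marker is needed to interpret them.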